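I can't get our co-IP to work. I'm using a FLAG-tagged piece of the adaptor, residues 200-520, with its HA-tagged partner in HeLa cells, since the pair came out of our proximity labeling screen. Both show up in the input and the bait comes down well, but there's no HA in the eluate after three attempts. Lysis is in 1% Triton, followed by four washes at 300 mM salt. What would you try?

My first bet is a weak or transient interaction that you're washing away. Proximity labeling readily captures those, and 1% Triton followed by four washes at 300 mM salt is fairly harsh.

Lyse in 50 mM Tris pH 7.5, 100-150 mM NaCl, 0.3% NP-40 and 10% glycerol, with protease and phosphatase inhibitors. Keep the lysate concentrated, around 0.5 mL per 10 cm dish, and use it fresh. Bind for one to two hours at 4 °C, wash three times quickly at the same salt with 0.1% detergent, and elute with 150 µg/mL 3xFLAG peptide. Load 1-2% of the input beside half the eluate, because a real interaction may recover very little prey.

The next suspect is the fragment. Residues 200-520 may lack the binding site or the region that brings the adaptor to the right compartment, so include full length, particularly if that is what you screened with. Check in AlphaFold that neither end cuts through a domain. If only full length works, map from there using domain boundaries.

Third, the complex may not survive lysis at all. Wash the cells in PBS, crosslink with 1 mM DSP for 30 minutes at room temperature, and quench with 20-50 mM Tris for 15 minutes. Keep reducing agents out until the sample buffer, since they cleave DSP.

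I'd test all three in one experiment, running fragment and full length in the gentle buffer, each with and without DSP. Include a FLAG-GFP control, as both changes raise background, and a known partner if you have one. If your prey runs near 25 or 50 kDa, detect it with directly conjugated anti-HA to avoid the antibody chains.

If the known partner comes down and yours doesn't, move the tags, reverse the IP and apply any stimulus used in the screen. After that, try NanoBiT or NanoBRET in live cells, bearing in mind that the two proteins could be neighbors that never bind directly.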